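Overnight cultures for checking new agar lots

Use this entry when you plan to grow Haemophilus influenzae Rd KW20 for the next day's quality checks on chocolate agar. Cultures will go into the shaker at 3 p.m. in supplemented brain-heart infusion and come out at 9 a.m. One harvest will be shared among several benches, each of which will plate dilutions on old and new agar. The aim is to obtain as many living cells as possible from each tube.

1. **Set the broth to pH 9.0.** This is the step that most improves the yield. At your 18-hour harvest, expect around four times the live cells you would get from pH 7.5, and avoid acidic broth, which gives fewer still. Rd KW20 grows from this alkaline start and acidifies the medium by morning. If the leading explanation is right, the base protects the cells by absorbing their acidic waste.

2. **Make the adjustment after autoclaving.** A serviceable procedure is to cool the broth, titrate with 1 M NaOH and filter-sterilize. Filtering removes contaminants introduced during titration. Regard 9.0 as a working value, with no need to chase the second decimal place.

3. **Supplement just before 3 p.m.** Use 10 µg/ml hemin and 2 µg/ml NAD. The organism needs both, and NAD is lost when it stands in alkaline broth.

4. **Keep ornithine out of the recipe.** The products of this strain's potE-speF operon convert it to putrescine and push the pH up. With 50 mM ornithine, the operon causes viable counts to fall below detection overnight, even in broth started at pH 7.5.

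5. **Inoculate and shake consistently.** A 1:25 dilution of log-phase stock into 5 ml, at 250 rpm and 37 °C, is suitable. Collect at 9 a.m., because the fourfold figure belongs to an 18-hour incubation.

6. **Measure yield on plates from the old agar lot.** A spectrophotometer registers dead cells as well as live ones and cannot give you this number.

7. **Recheck when conditions change.** For a new strain, medium, inoculum, atmosphere or schedule, inoculate pH 7.5 and 9.0 broths equally on three separate days. Record counts and pH in early stationary phase and at harvest, and choose 9.0 if it wins consistently at harvest. If it does not, or it upsets the downstream test, use neutral broth and shorten the incubation if counts decline overnight. For the routine run described here, use pH 9.0.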